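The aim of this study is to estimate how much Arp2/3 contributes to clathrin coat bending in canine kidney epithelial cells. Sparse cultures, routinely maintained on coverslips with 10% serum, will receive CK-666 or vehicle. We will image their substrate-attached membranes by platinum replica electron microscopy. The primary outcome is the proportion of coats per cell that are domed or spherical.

Branched actin remains plentiful in cells given CK-666 with 2–10% serum, which biases the estimated effect toward zero. Our primary comparison will therefore use cultures kept in 0.1% serum for about 18 hours and throughout a further 4 hours with 200 µM drug or matched DMSO. Starving both groups accounts for the flattening caused by starvation alone. Because evidence for this schedule is qualitative, we will first score the proportion of coats adjoining branched networks in the same micrographs. Unless controls retain networks and most treated coats lack them, a null result will be reported as inconclusive.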